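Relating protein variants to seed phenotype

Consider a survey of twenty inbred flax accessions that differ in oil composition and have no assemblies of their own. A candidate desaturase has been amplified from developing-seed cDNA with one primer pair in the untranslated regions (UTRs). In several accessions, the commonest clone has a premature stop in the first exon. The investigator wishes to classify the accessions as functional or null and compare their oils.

Clone frequencies reflect ease of amplification as well as transcript abundance. Where duplicated first exons join shared downstream exons, a homozygous plant can express both a broken and an intact coding sequence. Different 5′ UTRs may let either dominate the PCR, so an apparent null may make mostly intact transcript.

Before classifying, amplify all twenty accessions with two non-overlapping forward primers, one near the start codon and one farther upstream in the UTR. Use each separately with a common 3′ UTR primer. Clone every product size, sequence about twelve clones per reaction, and keep separate tallies of combined UTR and coding types. Repeating the original PCR would merely repeat its bias.

Assign one sequence only where both primers support it and no alternative recurs, apart from splice variants. Elsewhere, sequence the locus and its upstream region, trace each transcript to a copy or allele, and classify using all confirmed forms. If their proportions matter, use 5′ RACE from a shared exon. Test proposed nulls by complementation, because both primers can miss a divergent copy.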